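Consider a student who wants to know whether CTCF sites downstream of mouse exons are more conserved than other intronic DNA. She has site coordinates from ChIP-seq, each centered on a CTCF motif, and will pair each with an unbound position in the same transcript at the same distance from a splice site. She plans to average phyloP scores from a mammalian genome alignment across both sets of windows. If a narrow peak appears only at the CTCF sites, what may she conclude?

The quantity on the vertical axis is a conservation score calculated from aligned genomes. ChIP-seq supplies the coordinates, but its read counts contribute nothing to the height of the curve.

This distinction matters because a very similar figure can mislead. When polymerase II ChIP-seq reads are averaged over these sites in mouse or human cells, they rise two- to threefold because the starting chromatin already over-represents the sites. Matched positions do not reveal that bias, and the analyst must compare ChIP reads per input read. A phyloP score does not depend on how much DNA a locus contributes to a chromatin preparation, so dividing it by input would only distort it.

The ordinary paired analysis is appropriate. The student should exclude coding bases, treat unaligned positions as missing, and average the scores at each offset. She can obtain a confidence interval for the difference by resampling transcripts. If that interval lies above zero at the motif, she should conclude that these sites are more conserved than their matched intronic positions.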